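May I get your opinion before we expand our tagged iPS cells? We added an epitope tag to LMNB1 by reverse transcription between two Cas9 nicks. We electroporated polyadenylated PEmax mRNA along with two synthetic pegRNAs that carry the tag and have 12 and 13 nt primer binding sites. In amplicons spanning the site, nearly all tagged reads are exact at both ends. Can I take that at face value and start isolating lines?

Yes, you can read those results in the normal way and keep your design.

The setting in which I would distrust such short binding sites is insertion by LINE-1 ORF2p from a tailed RNA. Its affinity for poly(A), combined with its tolerance of mismatches, apparently lets the genomic flap prime in the wrong place. Extra sequence then appears at the first-strand junction while the other end can look excellent, and extending the sites to around 30 nt can help.

Your editor is PEmax, whose reverse transcriptase comes from M-MLV. The poly(A) tail in your experiment belongs to the message encoding that protein, while the templates being copied are the pegRNAs. The ORF2p problem therefore does not apply, and you have already examined both ends.

Use the fraction of correctly tagged alleles to judge how many colonies to screen. Isolate single cells, genotype across the locus, and sequence both alleles in the positive clones. Then confirm that the tag stains the nuclear rim, complete your routine karyotype and pluripotency checks, and bank several independent lines.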